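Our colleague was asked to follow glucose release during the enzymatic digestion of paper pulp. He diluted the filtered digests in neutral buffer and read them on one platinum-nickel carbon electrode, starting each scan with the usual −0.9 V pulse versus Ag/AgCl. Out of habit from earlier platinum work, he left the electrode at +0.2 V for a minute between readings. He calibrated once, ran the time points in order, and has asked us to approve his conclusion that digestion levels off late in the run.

The plateau cannot be accepted yet, because declining sensitivity could produce the same shape. His step between readings is likely to encourage that decline. On this electrode, platinum chiefly raises the local pH and NiOOH reacts with the sugar. Keeping it at 0 to +0.2 V impairs reuse, plausibly by leaving gluconate bound to oxidized nickel. Simply deleting the step would not be enough, since the response also fades with the −0.9 V pulse alone.

He should repeat the series on a fresh electrode, conditioned with five cycles in buffer. After each scan, he should leave the solution in place, unstirred, and apply −0.2 V for 60 s. The solution change and next strong pulse come afterward.

Evidence for that exact setting is narrow, so he should first cycle his top standard on separate electrodes, with no hold and with several holds near −0.2 V, and pick the one whose raw currents move least. If the plateau persists while blanks, spikes and a closing standard all behave, he can report it.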